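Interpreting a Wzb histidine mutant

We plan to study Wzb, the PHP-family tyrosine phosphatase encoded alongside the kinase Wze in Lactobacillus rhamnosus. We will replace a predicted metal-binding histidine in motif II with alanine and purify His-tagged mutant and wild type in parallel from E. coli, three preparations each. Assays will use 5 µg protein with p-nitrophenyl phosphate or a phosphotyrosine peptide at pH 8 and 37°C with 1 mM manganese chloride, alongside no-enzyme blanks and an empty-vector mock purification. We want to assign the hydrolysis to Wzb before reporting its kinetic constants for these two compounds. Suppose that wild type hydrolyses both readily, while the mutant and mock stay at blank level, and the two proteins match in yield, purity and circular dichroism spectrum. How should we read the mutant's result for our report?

The main rival explanation for hydrolysis in a preparation like this is an E. coli phosphatase carried through the purification. Many enzymes cleave p-nitrophenyl phosphate, the host has its own tyrosine phosphatases, and 5 µg of protein could contain enough of an active contaminant to register.

A host enzyme that simply binds the resin should appear in your mock, which is blank. The mock alone would miss one that travels bound to Wzb or is induced by its overexpression, but the mutant covers that gap. With matching yield, purity and circular dichroism, it should bring along essentially the same passengers. A contaminant would have to accompany wild type in all three preparations and vanish whenever one predicted active-site histidine was changed, which is far-fetched.

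The reagents offer no better explanation. Spontaneous hydrolysis at pH 8, hydrolysis promoted by manganese, and free phosphate in the peptide stock would all show in the no-enzyme blanks. Nickel or manganese held on the His tag would be common to both proteins. Wze is not being expressed, so its partnership with Wzb in Lactobacillus does not complicate these assays.

The mutant could be inactive because it loses a metal ion, holds it in the wrong position, or has a local distortion too small for circular dichroism to detect. Those alternatives would matter if you were claiming to have established the histidine's exact role. For your purpose they all lead to the same place, since in each case altering Wzb removes the activity. Falling to blank level is also reasonable for a PHP enzyme, whose metal centre activates the attacking water, and 1 mM manganese need not rescue a missing ligand.

I would read the result, with high confidence, as showing that Wzb is responsible for hydrolysing both compounds. Report that replacing the predicted metal-binding histidine reduced activity below detection under your conditions without a detectable change in overall folding, and go ahead with the wild-type kinetic constants.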